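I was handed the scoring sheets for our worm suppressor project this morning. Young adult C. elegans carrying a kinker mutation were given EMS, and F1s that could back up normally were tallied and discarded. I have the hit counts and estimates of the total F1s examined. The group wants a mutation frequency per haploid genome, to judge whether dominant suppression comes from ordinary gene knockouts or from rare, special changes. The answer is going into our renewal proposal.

These hits begin as ethylated bases in a parent's germ cells, and become mutations only when replication goes wrong, sometimes several divisions later. With adult parents, that can be inside the F1 embryo. Many of our tallied worms, perhaps most, may have been mosaics with nothing to pass on.

So I cannot simply divide hits by twice the F1 count and compare that with heritable knockout frequencies. I could make a rare class look common. With the animals gone, I cannot test them either.

I will repeat the treatment on synchronized L2s, timing the first molt on a spare plate, so that mutations can become fixed in the parental germline. I will use many plates, single the candidates and score their F2. Sibling clusters should be small, but I will record plate origins.

My rough frequency will be transmitting F1s divided by twice the F1s screened, with sterile candidates and independent lines reported separately. Evidence on stage effects is too sparse to supply a correction factor, so the proposal should wait for our own transmission counts.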